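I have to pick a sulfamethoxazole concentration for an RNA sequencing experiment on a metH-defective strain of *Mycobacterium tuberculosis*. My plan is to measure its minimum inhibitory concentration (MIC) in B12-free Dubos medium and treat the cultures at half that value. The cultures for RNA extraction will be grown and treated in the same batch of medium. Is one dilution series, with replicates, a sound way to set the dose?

An MIC comes from exposing equal inocula to stepped drug concentrations and finding the lowest that prevents growth. The number therefore describes one strain in one medium, and I have to ask whether I am carrying it anywhere else.

The genotype makes me pause. Tuberculosis bacilli with faulty MetH, the methionine synthase that needs B12, become markedly more sensitive to sulfamethoxazole when given the vitamin. A value obtained without it can miss their vulnerability in macrophages. If I were judging the drug's promise, I would compare no B12, B12, and B12 plus methionine, and bring in a MetH-intact strain to avoid overselling the result.

But my RNA cultures will sit in the very medium used for the MIC. They will receive no B12 at either stage, so there is no change in conditions to throw off the dose. An MIC measured with the vitamin could actually lead me to use far too little drug.

The plan is sound. I will run the usual series with drug-free growth controls, record the medium, and treat at half the MIC.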